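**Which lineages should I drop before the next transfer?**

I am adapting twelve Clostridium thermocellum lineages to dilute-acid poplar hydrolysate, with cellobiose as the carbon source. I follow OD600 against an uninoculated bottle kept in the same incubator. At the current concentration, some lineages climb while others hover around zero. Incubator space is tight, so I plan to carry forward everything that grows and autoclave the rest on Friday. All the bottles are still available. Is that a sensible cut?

**Best answer:** Keep the flat lineages until you have checked their biomass. Wild-type and adapted C. thermocellum can both lighten poplar hydrolysate, even driving readings negative against your uninoculated bottle. Fading could therefore be cancelling modest growth.

Read each mixed culture against water, centrifuge it, and promptly read its clear supernatant at the same dilution and path length. Subtract supernatant OD from whole-culture OD. Repeat later, keeping lineages whose difference rises beyond replicate noise. Count cells before discarding any, since growth may already have finished. Evidence on the fading's size is thin, so compare your supernatants with the blank's.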